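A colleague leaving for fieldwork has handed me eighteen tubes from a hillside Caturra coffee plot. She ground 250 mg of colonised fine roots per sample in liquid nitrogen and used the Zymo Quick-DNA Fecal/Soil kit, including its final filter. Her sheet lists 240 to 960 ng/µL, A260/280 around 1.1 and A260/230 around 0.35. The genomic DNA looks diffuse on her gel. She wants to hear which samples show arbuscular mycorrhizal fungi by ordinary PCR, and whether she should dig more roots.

My first impulse is to predict eighteen empty lanes and ask for more roots. That would be a mistake. Coffee roots are rich in compounds that distort absorbance, and whatever passed the inhibitor filter may be harmless at working dilution. The target is short and multicopy, so scarce or partly sheared DNA should serve. I actually expect bands.

First I will divide each reading by 20 to get its dilution factor. The 240 tube gets 12-fold and the 960 tube gets 48-fold. My nominal 20 ng/µL probably overstates the DNA, but it remains a sensible starting point.

Next I will put 2 µL into each 25 µL Taq reaction, with AMV4.5NF and AMDGR at 1 µM apiece, and include a tube without template. The programme is 35 cycles, each with 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

Then I will read the gel. Any extract with a sharp band around 300 bp is usable, provided the control is empty. A faint haze far below that is probably primer dimer. I will need sequencing to be certain of the product's identity.

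Where a lane is blank, I will both raise and lower the template, and add known amplifiable DNA to a parallel reaction. Suppression of that DNA points to inhibitors, whereas its amplification points to too little target.

Should I switch methods anyway? CTAB might nudge the ratios upward and still give no product, and I cannot count on PVP to rescue it. Predigesting with proteinase K and β-mercaptoethanol would give cleaner spectra, but takes two to three hours per extraction and has no proven benefit for detection.

There is little evidence behind all this, and it does not cover quantification or community sequencing, so my own gel must settle it. I will tell her to hold off digging.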